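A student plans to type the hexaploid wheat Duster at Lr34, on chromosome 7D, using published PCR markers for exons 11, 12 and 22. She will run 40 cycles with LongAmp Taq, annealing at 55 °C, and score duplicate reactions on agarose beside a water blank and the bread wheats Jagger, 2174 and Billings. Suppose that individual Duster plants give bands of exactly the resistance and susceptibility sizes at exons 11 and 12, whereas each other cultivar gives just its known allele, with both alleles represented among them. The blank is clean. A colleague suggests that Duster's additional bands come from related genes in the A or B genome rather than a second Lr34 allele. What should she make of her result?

She should conclude that these Duster plants carry both resistance-type and susceptibility-type Lr34 sequences. Amplification from the A or B genome is an unlikely explanation.

The colleague's idea is reasonable in a hexaploid, where primers can bind related genes, particularly over 40 cycles at a moderate annealing temperature. However, Jagger, 2174 and Billings also have A and B genomes and were amplified under the same conditions. If those genomes supplied a resistance-sized band, it should appear in the cultivars with the susceptibility allele, and the reverse also holds. Each instead gives only its known allele. Duster would need its own unusual related gene that mimics the exact diagnostic products at two separate exons, which is far less plausible than a second Lr34 sequence. The clean blank also argues against contaminated reagents.

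Because individual plants give both bands, a mixed seed lot does not account for the pattern. She can score Duster as carrying both types at exons 11 and 12. Selfed progeny would then distinguish heterozygosity, which should segregate roughly 1:2:1, from a fixed duplication, which would give both bands in every plant.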